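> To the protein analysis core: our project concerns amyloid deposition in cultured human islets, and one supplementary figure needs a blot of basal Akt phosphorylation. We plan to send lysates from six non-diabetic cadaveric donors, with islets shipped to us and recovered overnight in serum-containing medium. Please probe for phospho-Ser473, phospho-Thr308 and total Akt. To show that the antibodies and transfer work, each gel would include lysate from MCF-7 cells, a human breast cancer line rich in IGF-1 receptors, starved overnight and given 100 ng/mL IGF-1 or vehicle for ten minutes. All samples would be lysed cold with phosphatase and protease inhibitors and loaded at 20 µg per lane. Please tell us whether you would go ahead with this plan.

The main question for us is whether your control would let us interpret a faint or absent islet band. Stimulated MCF-7 cells should give strong phosphorylation at both sites, and the vehicle lane shows whether that signal responds as phospho-Akt should. We know from general familiarity with this line that it carries an activating PI3K mutation, which could raise the starved baseline. It nevertheless responds well to IGF-1, and the control does not require a blank vehicle lane. Both materials are human, so there is no species mismatch to undermine the comparison.

Could the control be so bright that it says little about detecting basal signal? It may well saturate at an exposure suited to islets, particularly for Thr308, which is often the weaker band. However, its job is to show that the antibodies and transfer work, and it can do that at a shorter exposure. Total Akt in the islet lanes will separately show that the protein was recovered, and 20 µg is a reasonable load.

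Next there is the meaning of basal. Serum and the islets' own insulin can both activate Akt during overnight recovery, so these will not be starved cells. That would matter if you were measuring a response to added insulin, but your project concerns cultured islets, and their state in the medium you describe is a sensible baseline. Starving them would add a stress and answer a different question.

Donor history, shipping and islet purity could also make the six samples differ. This would be a serious difficulty for a claim linking Akt to amyloid burden, but you are asking for a descriptive supplementary blot, and six donors will display that variation fairly. Loss of phosphate during handling is already addressed by cold lysis with inhibitors.

None of these possibilities exposes a gap that matters for your figure, and we are confident that the design suits its purpose. Yes, we would go ahead with the plan as written.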